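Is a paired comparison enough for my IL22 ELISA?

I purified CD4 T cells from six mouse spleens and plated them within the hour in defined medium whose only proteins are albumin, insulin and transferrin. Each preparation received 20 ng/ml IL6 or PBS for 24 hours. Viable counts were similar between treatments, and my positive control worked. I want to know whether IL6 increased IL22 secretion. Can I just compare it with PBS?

Best answer: Most people would start by subtracting each mouse's PBS value from its IL6 value, and here that is correct. It can mislead when cells are maintained in IL7, which may boost IL6-induced IL22 without lifting the baseline. Your cells went straight from the spleen into cytokine-free medium, so you need no washout or extra arm.

Average the technical replicates, calculate the six differences, and report their mean with a confidence interval. A paired t test is suitable if the differences are roughly normal. Your similar counts also argue against a survival effect.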